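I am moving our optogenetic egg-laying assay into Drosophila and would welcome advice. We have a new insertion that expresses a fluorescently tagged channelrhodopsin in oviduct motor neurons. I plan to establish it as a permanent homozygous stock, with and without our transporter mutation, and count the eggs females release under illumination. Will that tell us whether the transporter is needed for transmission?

Comparing matched homozygous stocks is customary, but it assumes that any harm from the insertion affects both equally. In worms, homozygous wzIs30 sometimes disrupts development of the egg-laying neurons, and a more susceptible mutant could falsely appear transmission-defective. Your insertion may be harmless, so check first. Compare neuronal morphology and baseline egg retention with one and two copies, in both backgrounds. If two copies cause trouble, cross homozygous transgenic males to otherwise identical nontransgenic virgins and assay their daughters, confirming that they respond to light. Inspect the neurons in every genotype you test.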